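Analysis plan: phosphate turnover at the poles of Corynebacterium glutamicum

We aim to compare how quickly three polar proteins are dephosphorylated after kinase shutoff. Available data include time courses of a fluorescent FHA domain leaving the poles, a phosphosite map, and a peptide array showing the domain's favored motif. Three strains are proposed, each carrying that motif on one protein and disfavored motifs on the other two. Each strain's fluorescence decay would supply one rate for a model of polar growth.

No decay will be assigned to a protein until its role in recruitment is established. Moving a motif may neither detach the sensor from its original partner nor attach it elsewhere, so all three strains could report the same protein.

1. We will replace each candidate threonine with alanine and measure polar fluorescence relative to cytoplasm, checking morphology in the imaging medium. Complete loss in one mutant will not imply that the other proteins are unphosphorylated.

2. We will image FHA domains with different peptide preferences. Shared dependence on one protein will suggest, without proving, that its phosphosite dominates through abundance, exposure, or slow turnover.

3. The motif strains will serve as diagnostics. We will confirm phosphorylation of the edited proteins and repeat the alanine tests in each strain.

4. The central analysis will seek binding surfaces beyond the motif. We will model the domain with each full phosphoprotein in AlphaFold3 and compare interfaces and predicted aligned errors, including outside the usual binding loops. Overall confidence will not decide the matter, because proteins that fail to recruit can dock convincingly.

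5. Contacts unique to the recruiter will be mutated on the substrate, on the sensor, and on both. Reduced signal from either side, with further loss in combination, will support the contact. Altered phosphorylation, altered sensor abundance, or bright aggregates will make a result inconclusive.

6. For the remaining proteins, we will try other domains or transfer the extra surface with the motif, first removing the dominant phosphosite. Both routes are unproven. New signal must require the kinase and the intended threonine, and must pass again with the original site restored.

Only validated signals will enter the growth model, as apparent decay rates. The others will be listed as unmeasured. Evidence for secondary contacts is limited, and these images will not establish affinities.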